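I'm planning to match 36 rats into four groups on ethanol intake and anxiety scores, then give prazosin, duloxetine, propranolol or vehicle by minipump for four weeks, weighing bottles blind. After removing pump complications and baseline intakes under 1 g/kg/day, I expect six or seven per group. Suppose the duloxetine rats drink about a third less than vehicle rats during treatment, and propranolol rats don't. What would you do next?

The first question is whether the groups remain comparable after shrinking from nine rats to six or seven. Exclusions can undo matching, and drinkers tend to keep their rank, so a baseline gap could carry into treatment. To explain this result alone, though, the remaining duloxetine rats would have to start about a third below the vehicle rats. The intake cutoff uses pretreatment values, and matching should spread those low drinkers fairly evenly, so their removal should do little harm. If individual intakes vary by roughly 30 to 40%, losing two or three rats per group at random would typically open a gap of roughly 10%. That could alter the effect's size or obscure a small propranolol effect, but is unlikely to create the whole duloxetine difference. Pump losses would matter more if they clustered in one treatment, which the exclusion records will show.

The second question is whether lower intake reflects reduced appetite or malaise. Duloxetine can cause either, but suppression large enough to cut drinking by a third for weeks should also show in body weight or total fluid intake. Stable values with reduced ethanol preference would make that explanation unlikely.

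The reasonable reading is that duloxetine reduced drinking, while propranolol had no detectable effect at this dose. The immediate step is to confirm the retained rats' baselines and analyse weekly intake with baseline as a covariate, reporting exclusions by group alongside water intake and weight. The duloxetine effect will most likely survive. The next experiment should then confirm it at two or three doses, applying the intake cutoff before allocation and adding a sucrose or saccharin test for selectivity. Following intake after pump removal would show whether the benefit lasts. Propranolol can take lower priority, although this result would not exclude a role for beta receptors.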